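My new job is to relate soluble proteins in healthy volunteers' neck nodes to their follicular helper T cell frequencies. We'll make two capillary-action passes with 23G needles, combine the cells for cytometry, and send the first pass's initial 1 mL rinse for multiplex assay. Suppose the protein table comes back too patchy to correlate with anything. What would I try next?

The two readouts depend differently on yield. A frequency has its own denominator, but the protein value comes from an unknown speck of fluid in a set amount of buffer. Measurements without a denominator inherit all the luck of collection. At roughly hundredfold dilution, a lightly loaded needle would give blanks across the panel, weakening real correlations until I decided that the proteins and cells were unrelated.

Adding later rinses would make matters worse, since they carry less protein. The better candidate is the first flush of pass two, which tends to deliver more protein with less scatter between people. I couldn't have deduced that from dilution. It's an observation with modest support, and tissue loosening is only a proposed explanation.

So I'll bank that tube from the outset, spinning at 400 g for five minutes, freezing its supernatant separately at −80°C, and pooling only cells. Indeed, I'll make it our default. Redness will be logged without disqualifying anything. Alongside it I'll run a needleful of the donor's finger-prick blood in 1 mL of PBS, to identify signals that carryover can't explain.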